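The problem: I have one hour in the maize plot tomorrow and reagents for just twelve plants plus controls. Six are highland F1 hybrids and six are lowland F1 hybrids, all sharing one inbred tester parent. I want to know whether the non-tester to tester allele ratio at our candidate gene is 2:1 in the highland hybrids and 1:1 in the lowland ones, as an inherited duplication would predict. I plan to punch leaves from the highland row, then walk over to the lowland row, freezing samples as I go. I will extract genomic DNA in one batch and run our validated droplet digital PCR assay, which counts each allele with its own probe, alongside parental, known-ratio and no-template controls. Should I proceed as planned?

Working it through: Sampling one row before the other confounds ancestry with collection time and field position. That would matter for RNA, which responds to light, temperature and wounding. Here the measurement is an inherited ratio in genomic DNA, which will not change within an hour, so alternating between rows would gain nothing.

The punch can carry tissue between plants, but a trace of sap against a whole leaf disc is very unlikely to turn 1:1 into 2:1 or the reverse. Leaf cells can replicate their genomes without dividing, but both alleles multiply together. The 2:1 maternal dosage of maize endosperm does not apply to leaves. Differences in extraction yield cancel within each sample, while the parental and known-ratio controls address probe specificity and bias.

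The droplets need more thought, because they partition DNA molecules, which are not necessarily single gene copies. If the duplication is tandem and both copies remain on one fragment, they enter the same droplet and are counted once. A true 2:1 ratio would then slide towards 1:1, specifically in the plants carrying the duplication. Known-ratio controls made by mixing DNAs could look perfect despite this, and a homozygous parent has no second allele to expose the undercount.

The size of this risk depends on the unknown spacing between copies. Extraction shears DNA, commonly to tens of kilobases, so distant copies will separate anyway, whereas close neighbours may not. Restriction digestion is routine in droplet copy-number work and may already be part of the validated assay, but validation for distinguishing alleles would not by itself guarantee it. The remedy requires no extra plants, droplet reactions or field time.

Confidence in the sampling plan is high, and six plants per group should readily distinguish these ratios. The decision is to proceed row by row, with the single extraction batch and existing controls. Unless the protocol already does so, digest all sample and control DNA before making droplets, using a methylation-insensitive enzyme that cuts close to, but outside, the amplicon in both alleles.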